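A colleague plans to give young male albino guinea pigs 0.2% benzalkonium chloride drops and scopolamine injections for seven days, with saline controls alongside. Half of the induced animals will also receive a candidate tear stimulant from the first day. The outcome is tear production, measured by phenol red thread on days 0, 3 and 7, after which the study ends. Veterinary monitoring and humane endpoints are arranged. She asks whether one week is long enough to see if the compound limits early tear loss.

One week is enough. This regimen needs a longer run when the outcome is pain, because experience shows that corneas turn almost numb around day 10 before becoming hypersensitive by day 21. A pain baseline therefore waits until day 21. Her outcome, however, is thread wetting during the first week, and early tear loss does not depend on later hypersensitivity. Extending the study would prolong a severe injury without helping to answer her question. She should compare the groups on the planned days and finish on day 7.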